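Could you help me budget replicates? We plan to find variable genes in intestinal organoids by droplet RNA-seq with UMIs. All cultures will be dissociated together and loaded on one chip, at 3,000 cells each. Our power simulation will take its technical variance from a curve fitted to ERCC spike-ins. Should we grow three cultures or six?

Day-to-day batch effects would be the usual concern, but your single session removes those.

Your calculation does, however, assume that an artificial standard behaves like the natural material. Where they differ, the forecast describes the standard. Ecologists meet this when they water natural soil by a rule devised for artificial soil: its finer pores hold water tightly, and the earthworms are left too dry.

Spike-ins are your artificial soil. They can fluctuate much more than endogenous transcripts, for no established reason. Your simulation could then demand extra cultures, while genes beneath the inflated curve would stay hidden however many you grew.

Redo it before choosing. Exclude spike-ins and fit no technical overdispersion, since endogenous genes can be almost Poisson after accounting for depth. Simulate each technical count as Poisson with mean N × M, where N is the cell's endogenous total and M is the gene's pooled share of counts. Experience elsewhere is mixed, so test this against pilot droplets of a single organoid RNA solution. If it holds, add the biological variation you expect within and between cultures, and choose the number from that.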